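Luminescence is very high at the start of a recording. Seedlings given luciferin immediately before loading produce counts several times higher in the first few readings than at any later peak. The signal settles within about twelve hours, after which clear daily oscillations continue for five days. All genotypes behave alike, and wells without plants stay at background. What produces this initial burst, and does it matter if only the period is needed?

The burst almost certainly comes from luciferase that accumulated before the luciferin was added. Without substrate the enzyme is fairly stable, so seedlings build up a pool of it. When luciferin arrives, that whole pool emits at once and then loses activity, largely through inhibition by its reaction products. After several hours, light output depends mainly on newly made enzyme and begins to follow promoter activity. Handling may add a little, but the quiet empty wells rule out glow from the plate or medium, and delayed chlorophyll fluorescence fades within minutes.

This is normal and does not matter for period, provided it is left out of the analysis. Discard the first 24 hours, which also removes much of the transient response to entering constant conditions, and fit the same window for every genotype. A window of 24 to 120 hours gives about four cycles, enough for FFT-NLLS in BioDare2 or a similar method. Crop before detrending or normalising, because the spike will otherwise distort the baseline and shrink the apparent rhythm. Keep time zero at the original transfer so that phases remain meaningful.

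For reassurance, refit a few traces starting at 36 hours. The periods should barely move, and any differences between genotypes should hold. Avoid treating the burst as a first circadian peak or using it to compare amplitudes.

If a future experiment needs the first day, add luciferin about 24 hours before recording, while the seedlings are still in their light and dark cycle. Around 10 to 15 µL of 5 mM per well is typical for a 96-well plate. For period alone, the present protocol and the existing data are fine.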